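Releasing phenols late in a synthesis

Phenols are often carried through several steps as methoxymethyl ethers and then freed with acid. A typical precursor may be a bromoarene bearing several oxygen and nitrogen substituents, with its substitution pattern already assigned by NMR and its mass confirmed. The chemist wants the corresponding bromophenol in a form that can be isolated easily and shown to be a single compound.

Debrominated and chlorinated impurities can form when HCl acts on very electron-rich aryl bromides, probably because acid reverses bromination. Suspect this especially when bromine is para to the emerging hydroxyl and ortho to an amino group. For these rings, choose HBr, which supplies no competing halogen. Introduce acetyl bromide (4 equivalents) gradually into a dry methanolic solution at −60 °C. Hold for 30 minutes, continue at room temperature until complete (about 12 hours), and concentrate to the hydrobromide. The scope is barely established, so check each new substrate on a small scale by LC-MS.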